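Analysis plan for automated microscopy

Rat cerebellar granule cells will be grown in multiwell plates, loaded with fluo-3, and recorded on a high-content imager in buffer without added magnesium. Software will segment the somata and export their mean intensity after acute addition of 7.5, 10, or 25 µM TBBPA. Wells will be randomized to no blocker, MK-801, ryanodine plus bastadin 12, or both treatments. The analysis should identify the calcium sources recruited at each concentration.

The segmented signal is a cell-body measurement, however many cells are sampled. At 7.5–10 µM TBBPA, that signal resists MK-801 and vanishes under store blockade, even though substantial NMDA receptor-dependent influx is occurring. At 25 µM, imaging does reveal receptor involvement. Each concentration will therefore be classified separately.

Fluorescence will be compared as a percentage of baseline at one and five minutes, with 100 µM glutamate used to confirm that MK-801 works. Every concentration showing no MK-801 effect will proceed to a ⁴⁵Ca assay in sister wells of four million cells. After five minutes of pretreatment, these will receive TBBPA and 1 µCi ⁴⁵CaCl₂ for ten minutes, followed by washing, lysis, and scintillation counting.

Each pretreatment will have its own TBBPA-free control for subtraction. A shared vehicle control would distort the comparison, as MK-801 cuts basal uptake by about half and the store blockers increase it by roughly 70%.

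Where MK-801 lowers the corrected uptake, the final table will list NMDA receptor-dependent influx alongside store release.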